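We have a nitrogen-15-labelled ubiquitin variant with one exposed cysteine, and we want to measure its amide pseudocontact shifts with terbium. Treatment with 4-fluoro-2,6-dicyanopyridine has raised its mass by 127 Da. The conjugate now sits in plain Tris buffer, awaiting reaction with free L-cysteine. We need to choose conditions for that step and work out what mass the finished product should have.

Begin with the two nitriles on each attached pyridine. Each condensation adds cysteine, 121 Da, and releases ammonia, 17 Da. After n condensations, the gain over untagged protein is therefore 127 + 104n Da. The binding site requires n = 2, giving 335 Da.

Next consider what determines n. Each addition requires an encounter with free cysteine, so concentration matters. Related cyanopyridine ligations suggest that millimolar amounts suffice, but aminothiols without a charged carboxylate react more readily than cysteine does. Below 100 mM, expect n to stall at one even with salt present.

Without salt, dilute cysteine can leave n at zero overnight. Screening of charge repulsion might explain this, although that idea is untested and the effect may differ between proteins.

It follows that both concentrations must rise. Incubate 50 µM conjugate with 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C. Then calculate n from the intact mass. If it falls short, verify salt and cysteine before extending the incubation.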